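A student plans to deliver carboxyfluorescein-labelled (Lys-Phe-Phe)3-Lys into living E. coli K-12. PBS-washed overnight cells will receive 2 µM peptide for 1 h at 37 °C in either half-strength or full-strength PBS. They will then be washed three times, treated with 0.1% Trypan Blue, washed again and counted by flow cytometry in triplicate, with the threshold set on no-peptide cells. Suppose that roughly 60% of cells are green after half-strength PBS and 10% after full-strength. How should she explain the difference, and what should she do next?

My first question is whether the extra green cells are simply damaged. Halving PBS takes it from roughly 300 to 150 mOsm, a mild drop for E. coli, whose wall bears the pressure while mechanosensitive channels release solutes. Stationary-phase cells are especially hardy. The peptide can disturb membranes, and does so more in low salt, but 2 µM is below its usual antibacterial range. To explain the gap, about half the population would have to be killed or made badly leaky, which seems unlikely.

Next I wonder about peptide stuck to the outside. Three washes and Trypan Blue should remove or quench much of that, although washing out the quencher could let some signal return. Reading an aliquot with Trypan Blue still present would show how much. I doubt it accounts for the whole difference, but even protected fluorescence could be periplasmic as well as cytoplasmic.

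Then I consider what dilution changes. It lowers both osmolarity and ionic strength. This lysine-rich peptide first binds negatively charged lipopolysaccharide, and salt screens that attraction. Halving the salt should increase binding and the outer membrane loosening that lets it enter. That seems a stronger driver than a mild, brief osmotic swelling, though these two conditions cannot separate them.

I would have her report greater peptide uptake in dilute PBS, most likely through reduced charge screening in cells that remain largely alive. The sixfold difference concerns cells crossing a threshold, so she should also compare median fluorescence. Next, she should test half-strength PBS with roughly 150 mM sucrose to restore osmolarity. I expect uptake to stay near 60%, whereas a fall towards 10% would indicate an osmotic contribution. Colony counts with and without peptide in the same run would document that delivery was into viable cells.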